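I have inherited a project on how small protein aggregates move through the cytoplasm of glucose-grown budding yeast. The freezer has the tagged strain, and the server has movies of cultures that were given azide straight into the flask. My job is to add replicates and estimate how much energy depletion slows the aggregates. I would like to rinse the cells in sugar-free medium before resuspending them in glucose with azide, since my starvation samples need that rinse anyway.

That rinse would change the treatment. I might expect extra stress, but washing first roughly halves azide's slowing of mRNPs, possibly because the cytosol acidifies less. My movies would not be replicates of the old ones.

I will either keep direct addition or split one culture and try both deliveries at the same dose, measuring diffusion, ATP, cytosolic pH and volume for each. Aggregates may respond differently from mRNPs, so I need that check before switching. Whichever I choose, I will hold it fixed and report it beside every estimate.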